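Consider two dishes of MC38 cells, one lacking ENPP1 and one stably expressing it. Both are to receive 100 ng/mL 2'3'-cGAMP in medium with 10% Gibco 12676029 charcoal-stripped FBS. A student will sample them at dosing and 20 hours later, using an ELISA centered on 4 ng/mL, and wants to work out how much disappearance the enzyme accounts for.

Most people would allow for destruction by serum and barely dilute. But write remaining cGAMP as C = input − background loss − ENPP1 loss. On ENPP1-negative MC38 in this serum, cGAMP persists overnight, so background loss is small and C ≈ 100 ng/mL. The first dilution to try is therefore 100/4, or 25-fold. Active ENPP1 lowers C, and a protective inhibitor would erase that term. If your lot holds cGAMP at its starting level overnight without cells or inhibitor, omit protection, dilute both dishes 25-fold, and also read the expressing dish less diluted.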